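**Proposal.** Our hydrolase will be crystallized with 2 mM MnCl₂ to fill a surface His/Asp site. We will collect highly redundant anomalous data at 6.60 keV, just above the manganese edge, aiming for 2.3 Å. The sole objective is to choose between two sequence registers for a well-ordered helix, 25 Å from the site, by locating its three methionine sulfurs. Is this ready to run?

**Review.** A weakly binding additive, observed only near its own edge, can be credited with a site that it actually shares. That could well happen here, since stray zinc can enter His/carboxylate sites alongside manganese, probably by binding more tightly. A claim about the ion's identity would need data across the zinc edge too.

For a mixture to spoil this project, though, the conclusion would have to depend on which metal is present. The register is read from sulfur positions in the same crystal, far from the ion. Replacing manganese with zinc would lower the site's peak, but the sulfur peaks would still mark the methionines. Run it as written, and choose the register that puts all three on their peaks.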